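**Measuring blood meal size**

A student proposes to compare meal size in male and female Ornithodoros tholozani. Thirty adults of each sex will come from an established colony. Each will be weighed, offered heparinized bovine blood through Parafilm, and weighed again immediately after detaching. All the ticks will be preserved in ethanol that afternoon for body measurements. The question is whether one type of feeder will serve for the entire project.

The choice of feeder follows from the stages that must eat during the work. With this species, difficulty arises when a project includes rearing from eggs. Its larvae are found in practice to feed poorly through membranes, so a host-free colony gives them their meal by overnight immersion in blood.

This project begins with adults and ends on the day they feed. No offspring are reared, and a membrane therefore covers every meal required.

A workable arrangement is to place five adults over 1.5 mL of blood at 37°C for one hour. The surface facing the ticks is coated with lipids from acaricide-free dog hair, extracted in 2:1 chloroform and methanol, with the solvent completely evaporated in a fume hood beforehand. Both sexes should receive the same blood and coating, and individuals must be identifiable so that their two weights can be paired. Ticks that do not feed are recorded separately.

The student should proceed with Parafilm feeders for all sixty ticks.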